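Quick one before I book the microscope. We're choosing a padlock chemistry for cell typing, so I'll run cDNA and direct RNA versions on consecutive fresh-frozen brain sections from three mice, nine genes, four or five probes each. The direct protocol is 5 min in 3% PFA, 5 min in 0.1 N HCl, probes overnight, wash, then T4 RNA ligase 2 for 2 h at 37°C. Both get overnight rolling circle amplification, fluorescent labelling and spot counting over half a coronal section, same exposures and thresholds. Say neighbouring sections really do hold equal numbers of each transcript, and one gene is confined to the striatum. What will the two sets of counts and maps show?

With equal transcript numbers, the counts depend on what fraction each chemistry turns into spots. The cDNA route loses many targets at reverse transcription, typically detecting roughly a few percent. Direct probing skips that loss, and four or five probes give each transcript several chances. Overnight hybridisation at the usual nanomolar concentrations and two hours of ligation should be ample, while the amplification step is shared.

Ligation on RNA is the first thing that could reverse that advantage. T4 RNA ligase 2 seals all-DNA ends poorly but works well with a ribonucleotide at the padlock's 3′ end. That is the standard design for this enzyme, so a glance at the order sheet settles it.

The ligase also tolerates some mismatches, so extra spots could be false. However, a false spot generally needs both arms to bind side by side and survive your wash. That matters for single-base variants or close paralogues, but should be uncommon with distinct cell-type markers. Your striatal gene provides a check, because nonspecific signal large enough to explain a severalfold gain would be obvious in cortex.

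Optical crowding is the likeliest limit. Spots are roughly 0.5–1 µm across and a cell body covers roughly 100 µm², so merging becomes appreciable at several tens of spots per cell in one channel. A rise from 3 to 15 would be counted well, whereas 30 to 150 would be compressed. This could shrink the advantage for your most abundant genes, but is unlikely to reverse it.

Expect more spots with direct RNA, plausibly severalfold and varying by gene, with the same anatomical patterns in both sets. The striatal gene should be striatal in both, denser in the direct map, with sparse background elsewhere. The difference reflects detection efficiency and should let you assign types to more cells, so go ahead and book the microscope.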